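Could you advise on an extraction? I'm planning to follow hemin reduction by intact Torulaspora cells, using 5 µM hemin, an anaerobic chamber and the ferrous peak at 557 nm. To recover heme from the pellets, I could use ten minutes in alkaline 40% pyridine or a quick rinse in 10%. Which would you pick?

Your first option holds living cells in concentrated solvent, and harm that builds with dose and time is easily misread as physiology. Mouse neurons deprived of an inhibitory receptor subunit can eventually die, probably from overexcitation, so an apparent signalling effect may be a lesion.

Your lesion would be a leaky membrane. In the yeast Candida albicans, 40% pyridine sends the ferrous signal upward, probably through escaping reductants. Your cells might likewise look more active than they are.

I'd pick the rinse: 10% pyridine in 0.2 M NaOH for 1–2 minutes. Spin out the cells before adjusting to 20%. I can't vouch for Torulaspora, so first try 10%, 20% and 40% on spare pellets, and use the mildest with adequate recovery and no drift over 15 minutes.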